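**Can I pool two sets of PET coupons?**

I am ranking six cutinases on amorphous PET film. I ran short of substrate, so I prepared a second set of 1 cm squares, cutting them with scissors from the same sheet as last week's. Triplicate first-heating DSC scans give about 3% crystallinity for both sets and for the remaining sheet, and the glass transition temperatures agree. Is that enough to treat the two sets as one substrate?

**Best answer:** Numbers like yours come from subtracting the heat released by cold crystallization during the scan from the heat absorbed on melting. The remainder represents the crystals present beforehand, so Xc = (ΔHm − |ΔHcc|)/(140 J/g).

That figure can mislead when amorphous PET has been ground. Milling, probably through frictional heat, can turn mobile amorphous polymer into a rigid amorphous form that resists enzymes but does not count as crystalline. For a powder, you would therefore also compare the height of the heat-capacity step at the glass transition with that of the unground stock.

Your squares were cut with scissors, which deform only a narrow edge and do not appreciably heat the film. The faces that the enzymes attack are still those of the original sheet, so your reading of the DSC results is sound.

Pool the sets and assign squares randomly to the six enzymes. Keep the exposed area the same in each tube, include a blank without enzyme, and run your ranking as planned.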